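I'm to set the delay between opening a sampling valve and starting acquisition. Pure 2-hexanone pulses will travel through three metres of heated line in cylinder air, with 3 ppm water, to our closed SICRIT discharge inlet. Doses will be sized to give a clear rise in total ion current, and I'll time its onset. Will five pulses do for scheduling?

Condensation is the obvious worry, but the line is heated. More interesting is the reactive detection step, since these can create forms nobody supplied. Sequencing libraries acquire convincing false tags from a primer, possibly because the enzyme switches templates.

Here, dry air can favour proton transfer from m/z 29, probably N₂H⁺, over NO⁺ adduct formation. Small ketones then break up almost completely, mimicking collision spectra without collision energy. That misleads anyone identifying compounds or counting intact ions.

I'm only timing one known compound, though. Its fragments cannot appear before it reaches the source, and they form far faster than the gas travels. I'll keep the dry air, run five pulses, and set the delay just short of the earliest onset.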